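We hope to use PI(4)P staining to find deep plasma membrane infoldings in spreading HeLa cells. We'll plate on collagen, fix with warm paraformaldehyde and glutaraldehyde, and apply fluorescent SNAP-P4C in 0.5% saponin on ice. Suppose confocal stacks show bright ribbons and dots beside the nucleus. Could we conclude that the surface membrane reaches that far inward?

You would be identifying a structure by what the method supposedly cannot show. Such arguments by exclusion are fragile when the blind spot was established with a different reagent, because the new one may see more.

Here, the belief that saponin displays mainly surface PI(4)P comes from antibodies. Relying on it could lead you to describe ordinary organelles as infoldings.

So no, you couldn't. With your fixation and cold saponin step, recombinant P4C labels the Golgi and endosomes as well as the plasma membrane, with no digitonin required. The reason is unknown, but ribbons and dots are just what those organelles would give. Include markers for all three compartments. Also treat separate coverslips for 30 minutes with 100 nM PI4KIIIβ-IN-10, which should mainly dim the Golgi, or PI-273, which should dim endosomes and some Golgi. Count a structure as an infolding only if an independent surface marker follows it.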